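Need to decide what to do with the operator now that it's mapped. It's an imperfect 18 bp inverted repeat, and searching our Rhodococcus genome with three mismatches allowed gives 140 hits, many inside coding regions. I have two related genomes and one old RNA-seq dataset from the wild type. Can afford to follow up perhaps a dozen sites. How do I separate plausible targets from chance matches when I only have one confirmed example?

Rank the sites by position and conservation, after improving your motif. Counting mismatches treats every base as equally important, and in a GC-rich genome a GC-rich motif can collect many chance hits. Searching with shuffled versions of your operator will give you a rough idea of that background.

First find the repressor's orthologue in both relatives and check that its DNA-binding domain is well conserved. Align the regions upstream of your known target, adding public Rhodococcus genomes if possible, since close relatives may be too similar to be informative. Use these sites and their reverse complements to build a weight matrix in MEME, then rescan with FIMO using your genome's base composition as background. Positions that agree between half-sites and across species are probably the important ones. Keep the spacing fixed.

Prioritise hits from about 300 bp upstream to 50 bp downstream of the first start codon in an operon, especially those retained ahead of the same gene in the relatives while the surrounding DNA diverges. A function related to your known target is a good tiebreaker. Set aside hits deep within genes, where conservation may simply reflect the protein sequence.

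Use the RNA-seq to define operons and approximate transcript starts. One wild-type dataset can't show regulation, and you shouldn't discard silent genes, since they may be the repressed ones.

I'd spend the dozen on eight top candidates, three with weaker matches but convincing context, and one strong intragenic match. Test them as 35 to 40 bp duplexes by gel shift or SPR, at roughly 10, 50 and 250 nM protein, alongside the known operator and a scrambled control. Do six first, then update the matrix before choosing the rest. Confirm regulation of the binders by RT-qPCR in a deletion strain, or with the inducer if you know it.

If none binds, the repressor may simply control one local operon, as many do. RNA-seq of the deletion strain would then be the best check.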